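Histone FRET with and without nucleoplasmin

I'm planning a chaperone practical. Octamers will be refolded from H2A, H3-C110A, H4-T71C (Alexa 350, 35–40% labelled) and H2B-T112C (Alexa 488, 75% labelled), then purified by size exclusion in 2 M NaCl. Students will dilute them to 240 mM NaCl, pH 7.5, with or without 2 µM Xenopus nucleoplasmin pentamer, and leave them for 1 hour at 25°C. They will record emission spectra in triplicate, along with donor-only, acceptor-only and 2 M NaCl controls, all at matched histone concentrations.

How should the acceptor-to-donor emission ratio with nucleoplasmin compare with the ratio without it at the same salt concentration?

The donor is on H4 and the acceptor on H2B, so transfer reports whether H2A-H2B lies close to H3-H4, on a scale of roughly 5 nm. In 2 M NaCl, charge screening holds the octamer together and transfer should be clear. At 240 mM without DNA, it separates into H2A-H2B dimers and H3-H4 dimers or tetramers. At micromolar concentrations these are roughly 100 nm apart, so little transfer remains. Nucleoplasmin's acidic tracts offset the histones' positive charge and allow it to hold both types together in an octamer-like complex, bringing the dyes back within range.

The dyes could conceivably disturb histone packing or chaperone binding. To erase the difference, however, they would have to disable most complexes carrying both labels. These cysteine positions are standard labelling sites compatible with histone assembly, and size exclusion selects material that has formed octamers. Nucleoplasmin also binds through broad, flexible, largely electrostatic contacts, which a few small dyes are unlikely to abolish. A modest affinity change would affect the size of the response without changing its direction.

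Incomplete labelling and optical background will reduce the contrast. With two H2B copies labelled at 75%, though, about 94% of octamers contain at least one acceptor, so nearly every donor has a potential partner. Donor bleed-through and direct acceptor excitation can be estimated from the single-label controls, which will also reveal any quenching when measured with nucleoplasmin.

The acceptor-to-donor ratio should therefore be higher with nucleoplasmin than without it at 240 mM NaCl. With excitation near 350 nm, students should see less donor emission near 440 nm and more sensitised acceptor emission near 520 nm. The ratio should move towards the 2 M NaCl value, although it need not match it, because the bound fraction and geometry may differ.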